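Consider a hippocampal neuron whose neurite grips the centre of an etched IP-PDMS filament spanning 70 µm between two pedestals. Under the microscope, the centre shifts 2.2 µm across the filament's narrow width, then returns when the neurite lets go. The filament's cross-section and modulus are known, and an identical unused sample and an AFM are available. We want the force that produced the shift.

The image records δ = F/k, where k is the stiffness during the pull, and hence in liquid. Inserting another stiffness scales the inferred force by its ratio to k. For an air measurement, that ratio can be about six, almost entirely through immersion rather than warming or days in medium. For models without prestress, it can be one-third to one-eighth. These ratios are design-specific, so k must be measured wet and left unscaled by such models.

Mount the spare at 90° in liquid and press slowly across an edge filament's width, using a calibrated tipless cantilever of comparable stiffness, k_c. Against rigid substrate, all travel bends the cantilever. At midspan, two springs share it:

z = F/k_c + F/k.

The rigid slope divided by the filament slope is therefore S = 1 + k_c/k. Allowing for cantilever tilt θ gives

k = k_c/[(S − 1)cos²θ].

The neuron's force is then k × 2.2 µm. This last step assumes linearity, so extend the calibration that far and read from the curve if it bends.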